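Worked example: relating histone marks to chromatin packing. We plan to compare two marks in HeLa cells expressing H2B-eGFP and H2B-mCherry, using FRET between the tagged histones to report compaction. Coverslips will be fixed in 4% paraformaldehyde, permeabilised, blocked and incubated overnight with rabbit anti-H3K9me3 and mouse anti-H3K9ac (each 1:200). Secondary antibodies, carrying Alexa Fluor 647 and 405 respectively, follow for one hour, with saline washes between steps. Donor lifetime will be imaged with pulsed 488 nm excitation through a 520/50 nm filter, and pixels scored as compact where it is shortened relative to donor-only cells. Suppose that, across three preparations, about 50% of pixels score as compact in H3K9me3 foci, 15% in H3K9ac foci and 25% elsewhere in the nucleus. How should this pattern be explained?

If I imagine this pattern proving wrong despite a clean donor-only baseline, I need something that shortens the measured lifetime specifically where H3K9me3 sits. My first suspect is the stain, since unstained donor-only cells would miss any effect of the antibodies. Could Alexa 647 accept energy from eGFP? It absorbs only weakly where eGFP emits, and a primary and secondary antibody will usually hold it well beyond efficient transfer distance. It would need to rival the mCherry attached directly to neighbouring histones to triple the compact fraction, which seems unlikely. Stained donor-only coverslips would confirm that.

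Next I wonder whether stray dye emission could contaminate the decay. Alexa 405 is essentially unexcited at 488 nm, and Alexa 647 emits far beyond the 520/50 nm window. Either would have to supply an appreciable share of the photons against bright H2B-eGFP, so I can dismiss this.

Finally, I consider fixation, which can shift eGFP lifetime and alter fine chromatin structure. A live-cell baseline could inflate all the percentages, but identically fixed donor-only cells account for the lifetime shift. I am also comparing regions within the same nuclei, which share their processing and their overall acceptor-to-donor ratio. Fixation could change the exact numbers, but it is unlikely to manufacture this ordering.

I would therefore explain the pattern as a real difference in packing. H3K9me3 recruits HP1 and marks constitutive heterochromatin, where closely spaced nucleosomes bring donors and acceptors together, giving twice the compact fraction seen elsewhere. H3K9ac marks active promoters and enhancers, where looser packing gives less FRET, and the remaining nucleus is a mixture. I would not expect 100% and 0%, because each pixel averages many nucleosomes and the score depends on a threshold. H3K9me3 is associated with compact chromatin and H3K9ac with open chromatin, although the images alone do not establish causation.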